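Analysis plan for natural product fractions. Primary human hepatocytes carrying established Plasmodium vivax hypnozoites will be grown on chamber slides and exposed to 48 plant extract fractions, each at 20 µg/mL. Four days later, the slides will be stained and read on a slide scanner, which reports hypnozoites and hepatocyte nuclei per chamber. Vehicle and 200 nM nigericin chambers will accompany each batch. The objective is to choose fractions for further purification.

Fractions causing roughly 20% or greater nuclei loss will be classed as unresolved, regardless of hypnozoite count, and repeated at 2 and 0.2 µg/mL. Ranking on parasite counts alone could discard selective material, because injured hepatocytes often fail to clear damaged parasites, so counts can rebound at toxic doses. Selection will require reproducible inhibition above about 75%, relative to the controls, at a dose without nuclei loss. Since the yield of such retesting is unknown, we will report how many fractions it recovers. We expect most toxic fractions to be nonselective.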